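"The transposon came out cleanly, so this fly is normal." That reading of a PCR gel can cost you a mutant. A line with the expected band and intact exons may still make no detectable protein, perhaps owing to a small change in distant regulatory DNA. Antibody staining reveals what sizing misses.

Likewise, pharmacologists who tag binding pockets with a light-triggered copy of a drug often discard any pocket that the drug itself fails to shield. For weak, oily drugs, this can discard a true pocket, possibly because both molecules fit at once. In both fields, one typical property has been given a veto.

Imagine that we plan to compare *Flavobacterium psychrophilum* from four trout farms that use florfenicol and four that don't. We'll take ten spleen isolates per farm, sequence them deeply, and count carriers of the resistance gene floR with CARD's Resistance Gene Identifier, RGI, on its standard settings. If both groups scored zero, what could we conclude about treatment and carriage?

Look for the veto, because whatever it wrongly excludes will never reach our table. Here it belongs to a bitscore cutoff, and our overlooked fly or pocket is a gene with a few substitutions. If that variant dominated the treated farms, a large difference could read as zero against zero, and we would wrongly call treatment unrelated to carriage.

Resistant isolates of this species can carry a full-length floR, 99% identical to the reference, that RGI rates only Loose and normally hides. Our zeros would show only that nothing passed. Add `--include_loose` and sort by identity. Expect many poor matches, and look for any standing well above them, starting at 80% identity and 80–120% of reference length. Check alignment coverage, run ResFinder on all eighty assemblies, and compare farms using the intact genes that both tools support.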